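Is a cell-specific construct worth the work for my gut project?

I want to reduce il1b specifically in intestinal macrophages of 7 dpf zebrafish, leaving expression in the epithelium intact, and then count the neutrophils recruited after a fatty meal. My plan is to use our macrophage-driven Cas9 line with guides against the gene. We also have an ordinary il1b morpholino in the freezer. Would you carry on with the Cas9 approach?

Your target cell is the macrophage, and that settles it. When the aim is partial knockdown in the larval gut after egg-injected oligo fades, soaking 6 dpf fish in 20 µM plain morpholino for 24 hours and through the meal is the place to start. But uptake is detected in mid-intestinal epithelial cells and not in macrophages. Traces may enter other cells, yet you would certainly be dosing the epithelium you want to spare.

Use your macrophage-driven Cas9, confirm editing in sorted macrophages, and compare recruitment with siblings carrying control guides.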